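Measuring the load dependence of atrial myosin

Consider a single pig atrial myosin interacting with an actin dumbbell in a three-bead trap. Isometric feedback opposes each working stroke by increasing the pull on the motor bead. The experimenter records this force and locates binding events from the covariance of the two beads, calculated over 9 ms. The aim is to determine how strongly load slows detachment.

Under feedback, covariance may briefly climb to its unbound value although myosin never lets go. Accepting these apparent detachments shortens lifetimes, and deleting short events cannot restore them. Therefore, reunite fragments before any filtering or measurement. Close a gap only if it spans less than twice the window, here 18 ms, and motor-bead force does not fall back to baseline. The force requirement preserves true rapid rebinding, though it is uninformative near zero load. Because the time limit is a rule of thumb, vary it and compare the fitted rates.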